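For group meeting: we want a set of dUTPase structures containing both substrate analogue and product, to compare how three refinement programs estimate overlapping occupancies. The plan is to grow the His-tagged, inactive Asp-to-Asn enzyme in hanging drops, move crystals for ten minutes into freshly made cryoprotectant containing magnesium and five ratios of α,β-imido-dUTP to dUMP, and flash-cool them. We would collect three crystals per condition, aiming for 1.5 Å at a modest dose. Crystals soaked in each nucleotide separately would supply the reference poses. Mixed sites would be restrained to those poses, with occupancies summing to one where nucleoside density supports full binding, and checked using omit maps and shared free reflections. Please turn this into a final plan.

Could the mixture change before we freeze it? Hydrolysis would turn analogue into product, but with an imido linkage, an inactivated enzyme, fresh solutions and a ten-minute soak, we expect very little. A modest dose should limit radiation damage. If the tag or crystal packing obstructs the site, or the mutation disturbs magnesium binding, the single-nucleotide soaks will show it.

The two ligands probably differ in affinity, and ten minutes may not bring every crystal to equilibrium, so the soak ratios cannot be read as true occupancies. That does little harm here, because each program receives the same data from each crystal. Tighter binding of the analogue could push some conditions toward saturation, but we only need some intermediate mixtures, and five ratios give us room to span that difference.

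The harder issue is that the ligands share their nucleoside and much of the α-phosphate region. Their proportions will rest largely on the β- and γ-phosphates, where lower occupancy can trade against higher B factors, and where water may sit when dUMP is bound. Even at 1.5 Å we can't be sure of separating these effects. However, how programs handle that ambiguity is what we want to compare. The reference structures show how ordered the phosphates are and where the waters lie, while omit maps check that the density supports the model. Forcing the sum to one could conceal empty sites, but we already restrict that to sites with full nucleoside density.

We'll proceed as proposed, collecting the two reference soaks and five mixtures with three crystals each. Every dataset will go through all three programs with the same starting model, reference poses and free reflections, and we'll report the differences between programs alongside the spread between crystals.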